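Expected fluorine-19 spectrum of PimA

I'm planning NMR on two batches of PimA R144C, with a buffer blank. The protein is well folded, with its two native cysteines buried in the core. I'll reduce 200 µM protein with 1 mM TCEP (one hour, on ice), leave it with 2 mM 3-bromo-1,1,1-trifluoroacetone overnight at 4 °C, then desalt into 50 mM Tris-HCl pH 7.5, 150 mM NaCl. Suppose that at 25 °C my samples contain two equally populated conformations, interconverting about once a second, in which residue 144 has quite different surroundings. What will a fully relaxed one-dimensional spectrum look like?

During the hour on ice, PimA stays folded while TCEP reduces any disulfides involving Cys144. The protein then meets the bromoketone with TCEP still present. The phosphine can consume reagent, but even one-for-one loss leaves about 1 mM, a fivefold excess over protein. That should suffice for an accessible thiol overnight, and desalting removes the small fluorinated by-products.

The native cysteines face the same long exposure, so they could conceivably add signals. However, they can react only when the core opens and the thiol is deprotonated. To give a misleading peak, they would have to react at an appreciable fraction of the rate of Cys144, which is unlikely for buried residues in a well-folded protein at 4 °C. Identically treated wild-type protein would confirm this.

Once warmed to 25 °C, each molecule switches about once a second, so any population bias from the cold disappears well before acquisition. Its label carries three equivalent fluorines, giving one line per environment. Even a separation of 0.2 ppm is roughly 100 Hz on a typical instrument, vastly faster than the switching. Exchange adds only about 0.3 Hz to lines probably tens of hertz wide.

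The expected spectrum therefore has two singlets of equal integrated area, near −84 ppm relative to CFCl3 and probably separated by a few tenths of a ppm to about 1 ppm. Their heights may differ if one environment gives a broader line. Both batches should show this pattern, and the buffer blank should show neither peak.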